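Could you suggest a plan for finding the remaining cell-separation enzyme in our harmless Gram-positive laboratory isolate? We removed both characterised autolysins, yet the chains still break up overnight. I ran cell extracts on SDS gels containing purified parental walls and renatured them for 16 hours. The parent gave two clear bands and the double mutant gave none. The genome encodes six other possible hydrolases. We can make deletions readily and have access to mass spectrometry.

A clear band forms when a refolded enzyme cuts enough bonds for pieces of wall to wash out of the gel. Powerful autolysins manage this on normal walls, while a modest enzyme probably leaves the mesh connected. Your most useful change is therefore a looser mesh from the same isolate.

1. Build a poorly cross-linked derivative to serve as substrate. The model is *Enterococcus faecalis* Δ*ponA* Δ*pbpF* Δ*pbpZ*, which lacks its class A penicillin-binding proteins. Check that your derivative has a higher proportion of monomeric muropeptides than its parent. Stay in your own background if possible, because foreign walls may be digested poorly.
2. Collect these cells at an OD600 of about 0.3, even though your chains separate late. Young walls can be easier to digest.
3. Wash and autoclave them. Treat half with trichloroacetic acid to remove wall polymers, and wash again. Stripping improves some activities and eliminates others, so keep both preparations.
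4. Cast each in its own resolving gel, starting at 0.2% weight/volume. Make matching gels from parental cells handled the same way.
5. Load extracts and about 20 µL of overnight supernatant from both the parent and the double mutant.
6. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Try 36 hours when comparing intensities. Stain with 1% methylene blue in 0.01% potassium hydroxide.
7. If a band appears, submit the matching region of an ordinary gel for mass spectrometry. Delete each candidate, including the less abundant ones, and look for loss of the band and its recovery on complementation.
8. Test the purified protein in solution on your isolate's native and stripped walls.

The benefit is documented for only one enzyme, and cross-linking is its likely rather than proven explanation. Your parental gels will show whether it applies here. A persistent blank could still conceal a protein that needs a partner or fails to refold.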